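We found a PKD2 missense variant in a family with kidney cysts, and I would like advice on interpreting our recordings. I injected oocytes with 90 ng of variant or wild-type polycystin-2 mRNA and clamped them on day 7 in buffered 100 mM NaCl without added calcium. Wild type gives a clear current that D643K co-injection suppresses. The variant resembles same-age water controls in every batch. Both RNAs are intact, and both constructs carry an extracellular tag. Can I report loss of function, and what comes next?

Yes, you can report loss of function in this assay. A flat polycystin-2 trace is uninformative when it is recorded at days 3–5, because even 90 ng of wild-type mRNA can give nothing detectable that early. You recorded on day 7, and the matched wild type was already conducting. Suppression by dominant-negative D643K supports the identity of that current, so the ordinary reading holds.

Proceed as you would for any channel variant.

1. Plot end-of-step current against voltage for variant, wild type and water, showing individual cells and accounting for batch in the analysis.
2. Blot total lysates to see whether the variant protein is made in normal amounts.
3. Stain the extracellular tag without permeabilizing the oocytes. Normal total protein with weak surface staining suggests a trafficking defect, whereas normal surface staining points toward gating or permeation.
4. Co-inject variant and wild type at 1:1 if you want to test for dominant-negative behavior.

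State that the result comes from overexpression in oocytes, which does not by itself establish behavior in kidney cilia.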